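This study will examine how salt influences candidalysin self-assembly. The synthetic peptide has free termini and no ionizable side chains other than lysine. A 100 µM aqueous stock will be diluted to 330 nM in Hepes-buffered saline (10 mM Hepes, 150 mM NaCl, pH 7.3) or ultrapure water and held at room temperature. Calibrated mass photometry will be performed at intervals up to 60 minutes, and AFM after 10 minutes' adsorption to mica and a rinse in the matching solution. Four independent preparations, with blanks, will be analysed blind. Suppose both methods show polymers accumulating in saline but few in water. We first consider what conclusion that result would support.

Let's list what changes between our tubes: salt, Hepes and pH, since water exposed to air sits near pH 5.5. Could protonation of the C-terminus masquerade as a salt effect? With a pKa of roughly 3.5, that group is about 99% ionized in water and still about 97% ionized at pH 5. We would need an unusually large pKa shift for it to matter.

The N-terminus, with a pKa of roughly 7.5–8, is the better candidate. Because the lysines stay charged, however, we lose only about 0.2–0.4 of a charge in saline. Meanwhile, the screening length collapses from hundreds of nanometres to under one, a much larger change for cationic peptides trying to approach each other.

Could we simply be missing polymers in water? Both methods require surface binding, but low salt should strengthen attraction to negative glass and mica. Loss to tube walls would have to be substantial, and we can check recovery.

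We would therefore conclude that buffered saline promotes polymerization relative to water, most likely because salt screens repulsion between peptides. Comparing 10 mM Hepes at pH 7.3 with and without NaCl would isolate the salt contribution, but we expect that reading to hold.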